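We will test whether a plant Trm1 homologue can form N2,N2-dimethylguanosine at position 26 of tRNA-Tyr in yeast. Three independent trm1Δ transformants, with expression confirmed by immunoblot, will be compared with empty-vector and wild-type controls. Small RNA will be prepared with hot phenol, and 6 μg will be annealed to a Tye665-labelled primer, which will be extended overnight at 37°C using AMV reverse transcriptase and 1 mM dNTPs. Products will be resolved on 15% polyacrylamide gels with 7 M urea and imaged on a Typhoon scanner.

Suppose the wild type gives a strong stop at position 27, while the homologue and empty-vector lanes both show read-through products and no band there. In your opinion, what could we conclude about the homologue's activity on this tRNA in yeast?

Dimethylation of G26 disrupts base pairing, so reverse transcriptase stops at position 27 on modified tRNA and reads through unmodified molecules. The strong wild-type stop shows that the assay detects the modification, while read-through in the homologue lanes shows that the tRNA was present and copied.

Could the fluorescence be too weak to reveal partial modification? With the same primer and RNA input, even a tenth of a strong band should ordinarily be visible, so only trace activity is likely to be missed.

Given confirmed expression and three transformants that match empty vector, you can conclude that the homologue does not detectably dimethylate G26 of tRNA-Tyr in yeast under these conditions.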